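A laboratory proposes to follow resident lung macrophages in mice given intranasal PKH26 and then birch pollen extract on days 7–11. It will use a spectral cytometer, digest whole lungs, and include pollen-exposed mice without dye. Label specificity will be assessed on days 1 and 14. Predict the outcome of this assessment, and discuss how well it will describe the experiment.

Model answer: Autofluorescence in inflamed lungs is the natural concern, but the exposed, undyed mice provide a threshold for it.

More important is that the entire stimulation falls between observations. Where affected cells are cleared or replaced, a later sample underrepresents them. By comparison, mouse embryos in which rat cells successfully form kidneys die early, leaving late collections full of failures.

Both assessments will therefore probably show dye confined to macrophages, whatever happens between them. In dust mite allergy, dendritic cells are temporarily labeled during challenge, possibly by ingesting labeled cells. Pollen may have the same effect, in which case the laboratory would wrongly equate dye with residency at every stage.

Specificity should be checked in pollen-exposed mice while challenges are under way. Three or four per group, with labeled saline controls, should be taken on day 8 and on day 11 or 12. Dendritic cells need their own gate, separated from macrophages by CD64 and MerTK, because negative monocytes and granulocytes cannot exclude transfer. Cells gated as interstitial macrophages are also likely to carry dye, and their day 1 fraction should be measured as a baseline instead of being rejected as faulty labeling.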